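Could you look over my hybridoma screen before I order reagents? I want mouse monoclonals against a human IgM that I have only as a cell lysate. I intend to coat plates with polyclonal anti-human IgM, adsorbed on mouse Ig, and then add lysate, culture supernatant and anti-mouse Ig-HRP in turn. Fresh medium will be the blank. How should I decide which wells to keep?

Run a parallel screen with protein G-HRP, which detects IgG and ignores IgM. Coat those plates with F(ab')2 capture antibody, since protein G would bind an intact coat.

Anti-human IgM serum can bind mouse IgM even after adsorption, so your planned assay could light up for any IgM-secreting hybridoma. Keep wells that react with both detectors and need lysate. Isotype those seen only with anti-mouse Ig, because protein G may miss weak IgG hits.

Evidence for this artifact is limited and antisera vary, so test yours with irrelevant mouse IgM and no lysate.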